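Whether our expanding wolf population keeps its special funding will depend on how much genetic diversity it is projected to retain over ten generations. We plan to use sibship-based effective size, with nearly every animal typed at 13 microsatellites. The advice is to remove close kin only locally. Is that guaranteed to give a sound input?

It is no guarantee of an exact value, but in such wolves it comes close to demographic Ne.

Sibling frequency varies inversely with Ne. Packmates are sampled together, and oversampling them inflates that frequency. The excess arises within home ranges, so remove it at that scale. Extending the logic farther fails: widening removal from 10 to 25 km lowers Ne by about 40%, exaggerating projected losses.

Therefore drop one of each first-degree pair sampled within 10 to 15 km, estimate Ne, and project the fraction of heterozygosity retained at that size as (1 − 1/(2Ne))^10.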